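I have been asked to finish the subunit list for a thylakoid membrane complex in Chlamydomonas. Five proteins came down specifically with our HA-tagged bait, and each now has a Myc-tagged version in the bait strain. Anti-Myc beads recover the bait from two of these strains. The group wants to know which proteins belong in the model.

I'll keep all five in play, because real subunits can co-precipitate in just one direction. Reproducible co-migration with the bait on native PAGE should lead my decision, backed by either pull-down. I need untagged cells on both blots, since anti-HA alone can give a large band resembling a complex. If a candidate's band is missing, detergent may have stripped it from an otherwise intact assembly. I'll titrate the detergent down before retagging, dropping it or calling it merely associated. Experience varies between labs, so I must check this in our membranes.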